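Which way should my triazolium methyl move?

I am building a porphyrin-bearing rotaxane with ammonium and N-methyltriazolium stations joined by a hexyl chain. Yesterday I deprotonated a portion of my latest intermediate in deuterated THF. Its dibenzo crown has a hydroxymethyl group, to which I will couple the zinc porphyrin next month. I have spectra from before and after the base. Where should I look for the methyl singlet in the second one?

Best answer: Look upfield, as for an ordinary shuttle. The direction reverses when a porphyrin is already flexibly attached to the crown, probably because it folds against the vacant triazolium in the dication and loses that contact on switching. Your sample carries only a hydroxymethyl group, so there is no porphyrin shielding to lose, and shielding by the arriving crown determines the direction. Assign the singlet as usual, then confirm ring movement from the downfield shift of the triazolium C–H and the upfield shift of the CH₂ groups flanking the ammonium.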